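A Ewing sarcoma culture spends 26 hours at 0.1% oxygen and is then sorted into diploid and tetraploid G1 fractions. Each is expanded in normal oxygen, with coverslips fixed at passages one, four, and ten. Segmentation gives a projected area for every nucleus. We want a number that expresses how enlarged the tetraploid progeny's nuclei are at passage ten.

Let A be the normal diploid nuclear area. At constant shape, area scales as volume^(2/3), so doubling volume gives about 1.6A.

Now write the exposed diploids' area as dA. Sorting selects their present DNA content but places no constraint on d later. After severe hypoxia, d can begin at one and climb with passaging. The sibling ratio, 1.6/d, then approaches one even though the tetraploid nuclei never shrink.

Recovering the enlargement requires a denominator that stays at A. Therefore, sort both fractions from an unexposed culture too, and passage everything together. Measure all fractions and the parental line after sorting, periodically, and at passage ten. For each nucleus, calculate log2(area / median area of passage-matched unexposed diploids). Unchanged populations center on zero, and those with doubled volume center near 0.67.

Verify that the reference is stable, and use early measurements to identify which fraction moved. Evidence for this drift comes from one line, and tetraploid contamination could also raise d, so check sort purity, confirm ploidy, and repeat the sort.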